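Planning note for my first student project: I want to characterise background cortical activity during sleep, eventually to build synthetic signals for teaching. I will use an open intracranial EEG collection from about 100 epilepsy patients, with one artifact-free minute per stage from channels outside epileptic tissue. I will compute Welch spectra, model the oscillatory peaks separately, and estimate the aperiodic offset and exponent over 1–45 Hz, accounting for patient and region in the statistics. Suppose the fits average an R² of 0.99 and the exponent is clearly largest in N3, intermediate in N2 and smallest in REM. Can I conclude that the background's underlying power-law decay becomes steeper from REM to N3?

The conclusion requires the fitted exponent to measure the same property in every stage. Patient and region are accounted for, and modelling peaks separately limits the influence of spindles. One minute gives a noisy individual spectrum, but about 100 patients should support a stable average. Epilepsy and medication limit generalisation, although they are shared across stages within each patient.

The remaining assumption is that the background follows one straight line on log-log axes from 1 to 45 Hz. Intracranial spectra commonly have a knee, being fairly flat below some frequency and falling steeply above it. Its position reflects the timescale of the underlying activity, which sleep stage can itself change.

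Consider two idealised spectra, both flat below the knee and decaying with an exponent of exactly three above it. With a knee at 2 Hz, almost the whole fitted range is steep, and a straight line returns nearly three. With a knee at 12 Hz, the range includes a substantial plateau, and the fitted exponent is clearly smaller. A knee moving downward from REM through N2 to N3 would therefore produce the proposed ordering without any change in the true decay.

An R² of 0.99 does not exclude this. The large overall fall in power dominates the variance, and broad fitted peaks can absorb much of the remaining curvature. The distinction also matters for teaching, since the synthetic signals would vary the wrong parameter.

The result would show a steeper average slope over 1–45 Hz, but calling it a steeper underlying power law carries a real risk of misreading a knee shift. The spectra should be refitted with a knee free to vary by stage, and the residuals of both models compared. The stronger conclusion is warranted only if the exponent ordering survives.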